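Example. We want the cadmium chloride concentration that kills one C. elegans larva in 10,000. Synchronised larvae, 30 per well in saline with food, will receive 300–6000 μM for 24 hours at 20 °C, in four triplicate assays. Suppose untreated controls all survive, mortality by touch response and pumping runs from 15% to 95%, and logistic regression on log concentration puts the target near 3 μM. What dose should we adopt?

Your readout detects the absence of movement and pumping, which can mean cadmium killing, deep paralysis or death from handling. A few misclassified larvae would barely move the middle of the curve, but at one in 10,000 they could be the entire signal. Clean controls don't settle this. With 360 untreated larvae, zero deaths is compatible with background mortality up to roughly 0.8%, about eighty times your target.

The larger problem is that 3 μM lies a hundredfold below your lowest dose, and the target mortality is 1,500 times lower than any you observed with cadmium. The estimate therefore comes from the assumed shape of the tail. As a rough illustration, a logistic curve through 15% at 300 μM and 95% at 6000 μM reaches your target at 2.5 μM, whereas a probit curve through the same points reaches it at 15 μM. Your data would barely distinguish them. If metallothioneins and phytochelatins cope with low exposures, the true value could be much higher still. The regression's confidence interval includes none of this uncertainty about shape.

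Testing 3 μM in the same design wouldn't help. If the prediction were right, you would expect 0.036 deaths among 360 larvae, so you would almost certainly see none, just as you would if that dose never killed anything.

I wouldn't adopt any dose as the one-in-10,000 concentration from these data. Report the LC50, roughly 900–1000 μM on these figures, and add lower doses to estimate an LC10 with its lower confidence bound. If you need a protective limit, apply an explicit uncertainty factor to that bound. If you need the actual rate, it will take on the order of 100,000 larvae per dose, with equally large controls and deaths confirmed after a recovery period.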